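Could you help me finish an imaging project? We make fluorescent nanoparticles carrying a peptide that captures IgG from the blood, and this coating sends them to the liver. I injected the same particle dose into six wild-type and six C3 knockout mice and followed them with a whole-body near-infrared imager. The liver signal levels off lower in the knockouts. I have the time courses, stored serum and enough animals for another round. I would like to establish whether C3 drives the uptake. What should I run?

Use the next round to supply both strains with the same IgG. Each mouse currently coats your particles with its own antibodies, which lifelong C3 deficiency may have changed. A different coat could explain the whole gap, and normalising to total IgG would miss differences in subclass.

1. Measure total IgG and subclasses before dosing.
2. Assign each genotype to particles or vehicle, with or without added IgG, prioritising the supplemented groups.
3. Use one polyclonal batch that your peptide binds. Start with 1 mg of human IgG intraperitoneally, a day ahead, and pilot this because it is borrowed from cell depletion work. Avoid monoclonals, which risk fatal reactions on challenge.
4. Image through the plateau, confirm serum IgG, and subtract the matching vehicle signal.
5. Estimate the genotype gap and its confidence interval in each IgG condition.

A surviving gap makes a direct role for C3 more plausible. If it closes, C3 is not required under these conditions, although extra IgG could conceal a small contribution. Cross-check by acutely depleting complement in wild-types.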